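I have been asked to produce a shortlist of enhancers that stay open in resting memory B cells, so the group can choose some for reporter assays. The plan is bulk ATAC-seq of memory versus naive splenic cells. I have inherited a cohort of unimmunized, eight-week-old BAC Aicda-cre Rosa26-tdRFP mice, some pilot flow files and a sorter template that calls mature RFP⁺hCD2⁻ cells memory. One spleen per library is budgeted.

A permanent label records that Cre once acted, whatever the cell was doing at the time. Developing B cells can make enough Aicda to trip the reporter without staining for hCD2, and then mature into red naive cells. At eight weeks, those could fill most of this gate, even with CD93⁺ cells excluded. I would be comparing naive chromatin with mostly naive chromatin, and real enhancers would drop off my shortlist.

First I need the size of that background. Experience differs among labs, so I must measure it for our driver, reporter and age. For each mouse, I will take b, the labeled fraction of T2 cells, and f, the labeled fraction of mature non-germinal-center cells. Then b/f is roughly the developmental share, provided labeling is constant and labeled cells survive equally well. Near one, red alone tells me almost nothing. Our Cre-negative control is no help, since it never recombines.

Next I will rebuild the template. It will run from live singlets to dump⁻CD19⁺B220⁺CD138⁻, with CD3 in the dump because some T cells are red. After that come CD93⁻CD43⁻, CD38⁺GL7⁻ and RFP⁺hCD2⁻.

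The crucial change is to require separate evidence of memory inside that gate. My main libraries will be IgM⁻IgD⁻ cells confirmed by IgG or IgA. If we want unswitched libraries too, I will exclude marginal zone cells and separately collect IgM⁺ cells expressing CD73, CD80 or PD-L2. I must report that the shortlist does not cover marker-negative memory.

One spleen may no longer suffice. I will pool mice before I loosen anything. We could also immunize, wait at least four weeks and add an antigen probe.

Before making libraries, I will sequence JH4 introns alongside unlabeled naive and germinal center cells. I want the fraction of sequences mutated, because a few heavily mutated ones can lift the mean. Even that will show only enrichment, so I won't quote it as purity.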